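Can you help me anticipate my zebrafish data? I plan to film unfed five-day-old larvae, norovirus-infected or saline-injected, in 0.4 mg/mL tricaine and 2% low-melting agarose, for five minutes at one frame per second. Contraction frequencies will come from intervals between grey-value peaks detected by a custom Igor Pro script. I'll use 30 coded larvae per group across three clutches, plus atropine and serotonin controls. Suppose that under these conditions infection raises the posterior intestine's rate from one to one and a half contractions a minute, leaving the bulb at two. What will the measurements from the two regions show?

As a contraction passes through a region of the transparent larval gut, the wall and lumen move and the mean grey value changes. Repeated contractions give a repeating trace, and the frequency is the reciprocal of the interval between peaks. The measurement therefore depends on the timing of the peaks much more than on their height or exact shape.

Your sampling suits these rates well. One contraction a minute puts peaks 60 frames apart, one and a half puts them 40 apart, and two puts them 30 apart. Even the slowest rhythm gives about five peaks per film.

Could the custom script distort the comparison? Different smoothing or threshold settings might move a peak by a frame or two, which is small beside the 20-second difference you are looking for. To erase or invent that difference, the script would have to miss or double-count a large share of contractions, and do so preferentially in one group. That is unlikely with slow, well-separated events analysed with the same settings in coded files. The atropine and serotonin controls will also show whether it follows slowing and stimulation of the gut. I wouldn't expect the choice of software to change your result.

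The posterior intestine should therefore read about 1 contraction a minute in saline-injected larvae and about 1.5 in infected ones, a 50% increase. That corresponds to roughly five versus seven or eight peaks per film, with the mean interval falling from 60 to 40 seconds. The bulb should read about 2 a minute in both groups, with around ten peaks spaced 30 seconds apart.

Individual larvae will scatter, especially in the posterior region where each film contains few intervals, but 30 per group across three clutches should resolve a change this large. You should see a faster posterior intestine and an unchanged bulb.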